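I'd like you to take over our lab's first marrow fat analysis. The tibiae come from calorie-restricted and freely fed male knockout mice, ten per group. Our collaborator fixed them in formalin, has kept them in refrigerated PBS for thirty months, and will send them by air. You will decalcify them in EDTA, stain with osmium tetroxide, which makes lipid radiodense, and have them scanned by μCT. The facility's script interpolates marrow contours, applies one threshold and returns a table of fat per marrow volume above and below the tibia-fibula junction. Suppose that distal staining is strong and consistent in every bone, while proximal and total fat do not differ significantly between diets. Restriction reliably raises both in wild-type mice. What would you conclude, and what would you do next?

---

The tempting reading is that the knockout prevents marrow fat from expanding under restriction, with distal staining showing that the method worked. Strong distal signal does exclude a failed osmium batch. It says less about the proximal tibia, because distal fat is known to be densely packed and relatively unresponsive to diet, whereas the responsive proximal adipocytes lie scattered through blood-forming marrow. Total fat is no independent confirmation, since the distal depot can dominate it.

What could erase a proximal difference while sparing the distal signal? Formalin does not fix neutral lipid well, and thirty months in PBS allows lipid loss and oxidation of the double bonds that osmium needs. Wholesale chemical loss conflicts with the distal result, although partial loss could push small, isolated cells below threshold. Poor penetration or incomplete decalcification could also affect the bulky proximal end selectively.

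Physical loss is another possibility. Long-stored marrow may shrink, detach or develop gas pockets, and vibration and pressure changes in flight could worsen this. The wide proximal cavity seems more vulnerable than the narrow, enclosed distal canal. The script would interpolate straight across a void, count it as marrow and find no fat there. Both diets could then return similar, believable values from regions where little intact tissue remains. This is a risk rather than a diagnosis, but the table cannot distinguish it from a true absence of response.

No conclusion about the gene is justified yet. The next step is to inspect the raw proximal slices from all twenty bones, blind to diet and with contours and threshold overlaid, looking for voids, displaced marrow and uneven staining. Several bones from each group should then be sectioned to establish whether marrow is present and its adipocytes contain osmium. Missing marrow or unstained adipocytes would make the measurement invalid and call for fresh bones. Intact, well-stained marrow would support a blunted response, provided the confidence interval excludes an increase of the usual wild-type size.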